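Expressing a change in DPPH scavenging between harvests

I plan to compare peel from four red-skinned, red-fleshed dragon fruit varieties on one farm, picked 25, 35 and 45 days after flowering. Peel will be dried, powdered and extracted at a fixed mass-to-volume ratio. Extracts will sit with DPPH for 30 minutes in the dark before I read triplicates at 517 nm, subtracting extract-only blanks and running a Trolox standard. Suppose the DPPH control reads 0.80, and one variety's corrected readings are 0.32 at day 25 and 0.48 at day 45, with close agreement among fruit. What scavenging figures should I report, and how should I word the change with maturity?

I get (0.80 − 0.32)/0.80, or 60% scavenging, at day 25, and (0.80 − 0.48)/0.80, or 40%, at day 45. Before wording that, I want to check what else contributes to those readings.

The peel's red betacyanins absorb strongly at 517 nm and accumulate with ripening, so uncorrected colour could mimic a fall in scavenging. The extract-only blanks deal with that, provided they match the assay's solvent and dilution. But DPPH can also oxidise some pigment, leaving less colour in the reaction than in its blank. I would then subtract too much and overestimate scavenging, mainly in the redder, older peel. That would make the real decline somewhat larger, so it can't have created it.

Then I think about the alcohol carrying the DPPH, which could precipitate the peel's mucilage. To erase the difference, haze would have to add 0.16 absorbance units more at day 45, beyond what the blanks remove. A solvent-matched blank develops much the same haze, so that seems unlikely with clarified extracts.

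Drying can destroy some antioxidants, and it also sets the basis of comparison. With identical drying and a fixed extraction ratio, I'm comparing extractable activity per mass of dried peel. That is a valid measure, although it doesn't describe the total per fruit.

I would report 60% and 40%, and write: "In this variety, DPPH scavenging by dried-peel extracts fell from 60% at 25 days after flowering to 40% at 45 days, a decrease of 20 percentage points, or one third relative to day 25." I'd avoid "fell by 20%", which is ambiguous. I'd also give the extract concentration, the 30-minute reaction time and Trolox equivalents per gram of dry peel, and include the day 35 value before calling the decline steady.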